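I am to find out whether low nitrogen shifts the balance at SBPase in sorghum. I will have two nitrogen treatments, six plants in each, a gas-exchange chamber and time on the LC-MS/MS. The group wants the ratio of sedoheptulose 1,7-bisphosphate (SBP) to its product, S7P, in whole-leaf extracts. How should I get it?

I would be letting a signal from the entire tissue speak for molecules in one pathway. Whatever else answers to the detector will enlarge the number, and a blank won't contain it. I remember that DNase I, used to stain unpolymerized actin in nerve tips, also binds mitochondria, probably making the centre look richer in actin than it is.

My equivalent of that stain is the SBP peak. In maize and cassava, much of it never labels during an hour in ¹³CO₂, perhaps because of an idle pool, perhaps because of an indistinguishable compound. Standards can't uncover either. Sorghum's kinship with maize is only grounds for suspicion, but I could end up exaggerating a restriction at SBPase.

So I'll measure how much labels under each nitrogen treatment, since the bias needn't cancel. I'll feed ambient-level ¹³CO₂ and freeze-clamp without shading between ten seconds and an hour. If SBP labels like its neighbours, totals will do. If it plateaus well below S7P, I'll scale each amount by its labelled fraction and report that estimate beside the raw ratio.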